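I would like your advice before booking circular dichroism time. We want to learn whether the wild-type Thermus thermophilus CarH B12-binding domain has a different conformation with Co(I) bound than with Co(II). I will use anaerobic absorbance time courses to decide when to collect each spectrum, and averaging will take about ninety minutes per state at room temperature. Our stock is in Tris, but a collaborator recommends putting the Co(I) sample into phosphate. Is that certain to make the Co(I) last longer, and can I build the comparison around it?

Yes, Co(I) lasts longer in phosphate than in Tris in this exact domain, provided it stays anaerobic. In Tris it would convert entirely to Co(II) in about an hour, before your averaging ended. Much of your supposed Co(I) spectrum would then come from Co(II), and you could wrongly conclude that the two states have the same conformation.

Slower decay does not guarantee ninety minutes of nearly pure Co(I), so let the absorbance data set your schedule.

1. Exchange the Co(I) sample thoroughly into phosphate before illumination. You could start from 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, bearing in mind that the recipe has yet to be optimised. There is no need to repeat a comparison with Tris for this protein.

2. Degas the sample and seal the cell, since phosphate offers no rescue from an air leak.

3. Illuminate a portion at your measurement temperature and follow 388 nm for Co(I) and 475 nm for Co(II). Decide how much conversion you can tolerate, and read the usable window from this curve. A decay curve recorded in Tris would give you the wrong window.

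4. Save the circular dichroism scans individually, with absorbance checks before and after. If the window is shorter than ninety minutes, combine early scans from several freshly illuminated portions.

5. Prepare the Co(II) reference in Tris, where the quicker conversion helps you. Illuminate anaerobically, wait about an hour and confirm completion by absorbance. Then exchange it anaerobically into the same phosphate buffer and recheck its spectrum, so that a buffer difference cannot masquerade as a conformational one.

6. Record buffer, concentration, pH and temperature with the lifetime and both spectra.

Go ahead with phosphate for the Co(I) sample, and book enough time to measure several fresh portions.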